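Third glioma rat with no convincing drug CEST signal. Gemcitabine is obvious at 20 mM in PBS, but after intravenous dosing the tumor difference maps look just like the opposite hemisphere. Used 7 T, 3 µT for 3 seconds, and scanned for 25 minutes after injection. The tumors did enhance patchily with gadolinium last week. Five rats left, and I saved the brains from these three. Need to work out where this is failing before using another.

My best bet is that too little drug reaches the tumor. CEST needs roughly millimolar concentrations, gemcitabine enters brain poorly, and patchy enhancement suggests uneven access.

I'll start with LC-MS/MS for gemcitabine and its metabolite dFdU in tumor and opposite hemisphere, homogenizing cold with tetrahydrouridine to stop deamination. This needs brains frozen promptly after dosing and scanning. If they're fixed, I'll use them for histology and give one rat to a terminal uptake measurement.

Next is sensitivity, since PBS flatters the signal. I'll scan 0, 0.5, 1, 2, 5 and 10 mM in brain homogenate with tetrahydrouridine, at 37 °C and pH 7, using my existing settings and reading near 2.2 ppm. Subtracting preinjection scans, if I have repeats, will show whether drift could bury that signal.

If tumor levels clear the detection limit, I'll optimize power on the homogenate, then scan one rat for an hour with repeated baselines, interleaved B0 maps and stable temperature. Gadolinium goes in last to outline the leaky regions for analysis.

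If levels fall just short, I'll consider a higher dose within protocol. If they're tenfold short, I'll drop intravenous dosing and try convection-enhanced delivery in one rat, holding the other four until that works.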